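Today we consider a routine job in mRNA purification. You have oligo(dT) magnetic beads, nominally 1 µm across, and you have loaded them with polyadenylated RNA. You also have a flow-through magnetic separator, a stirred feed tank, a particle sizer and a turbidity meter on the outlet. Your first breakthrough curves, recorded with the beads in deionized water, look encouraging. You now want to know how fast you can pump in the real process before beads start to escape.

The customary approach treats water as the single-bead reference, since charged particles repel each other best at low salt. Its flaw is that RNA-loaded beads can agglomerate in water within minutes, even under vigorous stirring. Expect roughly 3–6 µm, larger at higher concentration. In Tris binding buffer with 0.5 M LiCl and 1% SDS, they stay near 1.1 µm. Magnets catch clusters more easily, so water can flatter your separator.

Above all, then, repeat those curves with loaded beads in the actual process buffer, and design for single beads. Don't substitute plain carboxyl beads, which stay single in water and hide the effect.

Before each run, probe-sonicate 0.4 L for one minute at about 50 kW/m³. You find that setting by warming water with the probe: P/V = ρ·cp·ΔT/Δt, or density times specific heat capacity times heating rate.

Begin at your highest bead concentration, where clusters form fastest. Measure size immediately and every five minutes while stirring, and look under the microscope. Continue sizing the feed during separation, because clustering both improves capture and lowers turbidity at constant mass. If size drifts, sonicate again or model the measured distribution.

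Always redisperse stored beads, since refrigeration, even in lysis buffer, causes clumping, as do freezing and drying. For freeze-dried beads, use ten seconds at about 1,350 kW/m³ in 15 mL. Then check binding capacity. It should survive the gentler sonication, but the effects of the stronger treatment and of drying are unknown, as is the integrity of the bound RNA.

Why the reversal? RNA probably links the beads while SDS protects them, though this is inferred from one bead type with purified RNA. If the cause matters, include unloaded oligo(dT) beads and detergent-free buffer. Check real lysates separately, and also dilute wash and elution buffers, which may act more like water.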